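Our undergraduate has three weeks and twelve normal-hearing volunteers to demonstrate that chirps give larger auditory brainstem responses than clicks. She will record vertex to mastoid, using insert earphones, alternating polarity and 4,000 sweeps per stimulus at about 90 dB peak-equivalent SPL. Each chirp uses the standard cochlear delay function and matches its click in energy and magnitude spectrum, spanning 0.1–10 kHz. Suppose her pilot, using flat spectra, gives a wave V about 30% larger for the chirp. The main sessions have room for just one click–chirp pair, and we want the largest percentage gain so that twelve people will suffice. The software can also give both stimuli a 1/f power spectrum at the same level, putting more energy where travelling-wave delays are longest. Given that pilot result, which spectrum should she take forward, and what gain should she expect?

The case for 1/f is that a chirp helps by synchronising cochlear regions, so more energy in the slow apical regions should leave more to synchronise. The redistribution is substantial. A flat spectrum over 0.1–10 kHz puts about 9% of its power below 1 kHz, whereas 1/f puts half there. The pink click might also evoke a smaller response, which would raise the percentage gain.

That argument requires the added low-frequency energy to act at its own cochlear place and produce a useful wave V. Apical responses are broad and contribute relatively little to a sharp peak, even when aligned. Moreover, 90 dB peak-equivalent SPL is well above threshold, typically around 55–60 dB above it for a click. At such levels, low frequencies spread excitation towards the base. In a rising chirp they arrive first, so they can drive or adapt basal fibres several milliseconds before the high frequencies arrive, undoing some of the intended synchrony. Cochlear delays also shorten with level, so the standard function may overcompensate most where 1/f adds energy. The pink chirp could therefore lose part of its advantage, and the size and even the direction of the change cannot be read from the pilot.

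There is less reason to distrust the flat result. Matching energy and magnitude spectrum leaves timing as the difference between stimuli, while insert earphones and alternating polarity limit stimulus artefact. The pilot also shows that the level is not too high for a flat chirp to help. Its main weakness is sampling error. Twelve paired observations give about 80% power when the mean difference is 0.9 times the standard deviation of the differences, so a consistent moderate gain is enough. A larger percentage obtained from a smaller, noisier click response would not necessarily improve power.

She should take the flat spectrum forward and expect a gain of roughly 20–30%, treating the pilot's figure as approximate. Confidence is fairly high that the flat chirp will beat its click, and moderate on the size of the gain.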